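When should preservation begin?

Anatomists who soak thawed, unfixed brain in metal salts see far fewer neurons if the jar is warm. The tissue digests itself, probably faster than the stain can enter, so they do better to chill it from the outset.

Virologists face a deadline even in the cold. A protein on respiratory syncytial virus flips permanently into another shape within days. Carefully dosed fixative can hold the first shape, but cannot bring it back. In both trades, protection saves only what remains.

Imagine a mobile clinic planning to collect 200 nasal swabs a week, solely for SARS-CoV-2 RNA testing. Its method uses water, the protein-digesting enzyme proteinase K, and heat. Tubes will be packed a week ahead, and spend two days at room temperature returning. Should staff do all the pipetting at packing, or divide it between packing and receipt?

Dividing the work leaves another unguarded interval for irreversible change. Like brain tissue, nasal fluid brings its own destructive enzymes, and like the flipped protein, shredded RNA cannot be restored. Faint infections might be missed, though how many is unmeasured.

The clinic should add everything at packing, giving 0.4 mg of proteinase K in each millilitre of water. Surprisingly, this keeps for at least two weeks unrefrigerated. Early evidence suggests that it protects viral RNA for three days, probably by digesting those nasal enzymes. Staff can then heat each tube at 37°C and 75°C, for 30 minutes apiece, and once inactivation is validated, they need never open an infectious one.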